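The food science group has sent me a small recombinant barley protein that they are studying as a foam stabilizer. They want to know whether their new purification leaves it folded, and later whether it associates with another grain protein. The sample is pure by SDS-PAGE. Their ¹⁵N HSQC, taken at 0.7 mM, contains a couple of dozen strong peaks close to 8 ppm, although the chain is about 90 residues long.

I will first repeat the spectrum at about 20 μM, with a much longer acquisition, adding CHAPS in increments to around 10 mM. Their concentrated sample could contain folded protein in aggregates, whose slow rotation hides the core and leaves only flexible residues showing. Calling it denatured now might condemn a good purification. If many well-spread peaks appear, it is probably folded.

For the association question I will leave CHAPS out, since it could suppress binding. I will label the other grain protein, add this one unlabeled, and watch for weakened or shifted signals.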